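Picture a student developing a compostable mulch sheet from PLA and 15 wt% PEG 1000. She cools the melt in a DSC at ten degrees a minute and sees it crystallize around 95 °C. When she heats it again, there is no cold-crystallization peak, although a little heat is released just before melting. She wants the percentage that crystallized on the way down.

The customary reading takes both signs to mean α′, but neither establishes what cooling produced. With PEG present, α forms below 100 °C, and the late exotherm can come from minor α′ grown gradually on reheating. Dividing by 81 instead of 106 J/g would turn 30% into 39%.

She should assign each step separately, assuming α for cooling and α′ for reheating gains. She integrates excess specific heat from the melt, per gram of PLA, divides by 45.7 + 0.74T − 0.0011T² (T in °C), and reports the cooling maximum. Direct evidence is limited, so she should also X-ray a cooled piece.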